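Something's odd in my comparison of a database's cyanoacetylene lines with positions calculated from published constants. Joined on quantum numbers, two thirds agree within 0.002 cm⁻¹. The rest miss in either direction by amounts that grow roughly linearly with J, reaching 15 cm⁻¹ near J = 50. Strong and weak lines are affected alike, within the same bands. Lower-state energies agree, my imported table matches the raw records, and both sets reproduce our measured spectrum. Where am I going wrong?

You're very probably pairing different transitions that share a lower level but differ by one in upper J, and I'd suspect the database's P/Q/R labels first. Cyanoacetylene has B near 0.152 cm⁻¹, so adjacent rotational levels are separated by about 2BJ, or 15 cm⁻¹ at J = 50. That is the gap between a Q line and the P or R line from the same level, which explains both signs. Confusing P with R would give 30 cm⁻¹. Since both lists reproduce your spectrum, the positions are sound and the trouble lies in the labels or the join.

First divide each bad residual by 2BJ, expecting values near +1 and −1. Then rematch by lower-state assignment, position within about 0.003 cm⁻¹ and intensity within a factor of two, at the same temperature and abundance. Use the database's parent list if its reference codes lead to one, or otherwise your calculated list, and compare the labels side by side. That should separate these possibilities.

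1. Even a standard database can have wrong branch labels on many otherwise correct lines, which checking your import wouldn't reveal. To see whether yours does, add wavenumber to lower-state energy in each list. Lines claiming the same upper level must give the same sum, and a faulty list will disagree with itself by about 2BJ.

2. Your join may not fix the upper J. Bands involving bending states can have P, Q and R branches, so lower J and band are insufficient. Look for duplicate keys or extra rows after merging. Join on isotopologue, both vibrational states including their l values, both J values and e/f symmetry, and enforce a one-to-one match. Omitting the branch altogether would usually give some 30 cm⁻¹ misses too.

3. You may be deriving the branch from symmetry labels that the sources define differently. P and R lines connect e with e or f with f, while Q lines connect e with f. If the failures sort by symmetry label, check which state it describes and whether it means e/f or total parity, then convert both lists to one convention.

If the database is at fault, find which allowed upper level in your calculated term values matches each sum, and correct the branch, upper J and upper e/f symmetry together. Keep the original labels in a separate column, and send the maintainers a few examples. Then rejoin on the corrected labels with no wavenumber window, so that real discrepancies survive. The 2BJ misses should vanish. Matching on position, intensity and lower state will serve meanwhile, though crowded Q branches need checking by hand.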